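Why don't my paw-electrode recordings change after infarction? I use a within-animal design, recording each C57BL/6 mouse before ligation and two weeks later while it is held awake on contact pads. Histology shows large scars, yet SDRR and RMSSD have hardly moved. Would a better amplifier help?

Flat results like these arise when restraint leaves C57BL/6 mice with almost no variability to lose, probably through sympathetic predominance. Neither pairing nor a new amplifier creates room for a decline. Try C57BL/6 × 129 F1 hybrids, which start around three to four times higher and can drop 60–80% after infarction. Buy enough to cover losing about half of those infarcted, and include shams. Experience differs among labs, so first record both strains for ten minutes on your own pads and confirm that the hybrids are severalfold higher.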